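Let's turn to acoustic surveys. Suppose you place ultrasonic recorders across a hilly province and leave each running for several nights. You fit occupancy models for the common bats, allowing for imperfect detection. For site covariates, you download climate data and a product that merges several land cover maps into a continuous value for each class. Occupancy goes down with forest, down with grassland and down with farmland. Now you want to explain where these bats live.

Many of you will say, "Along edges." But imagine a hillside that one map calls forest, another grassland and a third farmland. Merge them, and each class gets a middling value, even if the hillside is uniform scrub. These numbers measure agreement as well as cover. Bats on that hillside will seem to dislike all three classes, and correcting for detection won't help, because the trouble is in the covariates.

So begin with a table of response directions, covering every important class and every species. Be suspicious when very different classes fall and none rises.

Now comes the part to underline. Give each pixel a certainty, C, equal to the maximum of its class values. Values of 35, 35 and 30 give you 35. Leave open water out, but use every land class, even those you discarded during modelling. Put that map next to your occupancy map. Then compare C where bats were detected with C across all your recorder sites, which serve as the background. You need that comparison because nobody has an established cutoff. Pay special attention to cloudy ridges.

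Do the favoured sites sit low? Then say that occupancy was greatest where cover was uncertain, and hold back on preference or avoidance. You might have mosaics, vegetation the legend cannot describe, or plain errors. To find out, visit the sites or obtain independent, finer images. Calculating heterogeneity from the same product just counts the disagreement again.

Then rerun the model with climate only, and again with canopy structure or productivity replacing the classes. Compare predicted area, overlap and AUC. A predictor can rank first without representing habitat, and the replacements carry no guarantee either.

We don't know how big this bias generally is. Worry less when detections fall in high-certainty pixels and rise with a believable class. And with validated fractional cover, a low maximum really does mean mixture.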